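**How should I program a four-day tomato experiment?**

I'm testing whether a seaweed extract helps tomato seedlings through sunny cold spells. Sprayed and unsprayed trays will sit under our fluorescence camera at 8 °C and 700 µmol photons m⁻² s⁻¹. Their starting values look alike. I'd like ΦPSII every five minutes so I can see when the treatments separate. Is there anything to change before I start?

**Best answer:** Start at once an hour. Every value of ΦPSII = (Fm′ − F′)/Fm′ takes a saturating flash, and in cold, brightly lit Arabidopsis, faster schedules reportedly cause substantial inhibition. The tiny extra light dose is no guarantee of safety, since damage from each flash may accumulate when cold slows repair. You could end up testing whether seaweed protects against your camera.

The evidence is thin and tomato may have a different limit, so check it. Keep some seedlings from each treatment in the same cold and light, out of reach of the daytime flashes. Measure Fv/Fm = (Fm − Fo)/Fm on everything before dawn, and compare ΦPSII once on the last day. If the hourly seedlings do worse, space the readings further apart. Only go faster after a full four-day pilot with your flash settings shows no penalty, and use spare seedlings for rapid kinetics.

If you add dark periods to separate quenching components, hold them to about two minutes, because longer ones may also be stressful.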